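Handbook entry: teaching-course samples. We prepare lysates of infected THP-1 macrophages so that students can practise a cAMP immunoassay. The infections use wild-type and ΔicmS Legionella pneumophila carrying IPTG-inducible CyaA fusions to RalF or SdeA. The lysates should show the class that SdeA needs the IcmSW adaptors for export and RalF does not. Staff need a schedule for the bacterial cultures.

1. Blot hourly samples for the coupling protein DotL. Only the mutant degrades it on entering stationary phase, so even matched stationary cultures would make RalF look adaptor-dependent.
2. Induce in early exponential phase for about 2.5 hours. Dot/Icm already works then, and IPTG supplies the fusion.
3. Collect both strains in late exponential phase, before DotL declines. Waiting for peak motility overshoots this window.
4. Test the lysates before class. RalF should give similar cAMP from both strains. If the mutant gives less despite equal expression, collect earlier.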